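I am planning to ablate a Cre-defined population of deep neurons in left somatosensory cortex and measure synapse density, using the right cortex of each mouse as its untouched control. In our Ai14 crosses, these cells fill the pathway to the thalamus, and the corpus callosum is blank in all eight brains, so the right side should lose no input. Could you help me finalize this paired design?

A reporter cross can label a population's densest pathway clearly while showing nothing of another. The likely reason is that modest labeling is enough for bundles but too faint for thin or scattered axons. Your eight brains all share that weakness, and their bilateral labeling hides incoming branches among local ones. If these cells do cross, ablation will also remove input from your control side and could distort the paired difference. Settle the anatomy first.

1. Inject a strongly expressing green Cre-dependent virus into the left cortex only of your Cre;Ai14 mice. Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, and allow three to four weeks.
2. Include large injections covering the territory you will ablate, and judge each animal against its injection size. A small injection that shows nothing offers little reassurance.
3. Inject other source areas in separate mice. Include motor cortex, where crossing fibers may be easier to follow.
4. Image serial sections through the callosum and the right cortex, starting opposite the injection and covering your planned control region. Branches there count even if you cannot find the crossing.
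5. Confirm that green cell bodies are tdTomato-positive and restricted to the intended layer on the left.

If green axons reach the control region, use separate sham-treated mice as your controls. If none appear, the paired design is better supported, and you should report the areas and injection sizes tested. Single-axon reconstruction after biotinylated dextran amine labeling would strengthen that negative. Until then, write that no callosal axons were detected with the reporter and that a contralateral projection is not excluded.

The evidence for such misses is narrow, and how often they occur is unknown. Comparing red and green in your own sections will show whether your line is affected.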